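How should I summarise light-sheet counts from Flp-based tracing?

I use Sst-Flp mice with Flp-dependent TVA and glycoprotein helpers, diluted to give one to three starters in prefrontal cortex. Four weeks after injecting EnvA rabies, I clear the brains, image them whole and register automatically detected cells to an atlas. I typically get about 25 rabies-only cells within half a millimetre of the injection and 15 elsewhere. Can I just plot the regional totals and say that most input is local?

Not yet. Flp-dependent helpers are open to the same problem as Cre-dependent ones: a trace of TVA made without recombinase lets rabies enter cells whose helper tag is too faint to see. Your software will faithfully count them as rabies-only. They sit around the injection, and could account for your entire ten-cell margin. Better imaging, clean pseudotyping or a split-ATG design won't settle that.

Put several Flp-negative littermates through everything, with the same virus batches, doses, coordinates, clearing and detection thresholds. Wait the full four weeks, as background grows with time. Check that they have no distant labelling, and count cells within your half-millimetre radius.

Then plot (mean local − mean control)/mean distant, with an interval from resampling mice in both groups. Take nothing off the distant totals.

Finally, subtract the highest control count from each brain's local total. If that count were 12, your typical brain would have 13 local against 15 distant cells, and "mostly local" would not hold up. Keep any brains that fall to zero or below, flag their local signal as indistinguishable from background, and show the raw and control counts alongside.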